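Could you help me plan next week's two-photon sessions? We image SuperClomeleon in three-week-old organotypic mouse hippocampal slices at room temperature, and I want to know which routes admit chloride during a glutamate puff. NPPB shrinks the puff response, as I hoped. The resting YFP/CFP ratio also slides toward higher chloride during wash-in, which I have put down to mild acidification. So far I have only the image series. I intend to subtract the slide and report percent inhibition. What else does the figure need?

The telling detail is that your signal moved before any glutamate arrived. A blocker can depolarize neurons and drive chloride in through whatever remains open, so you may be subtracting real loading. Passive chloride tends toward [Cl]out × 10^(Vm/59), with membrane potential Vm in millivolts. Just 10 mV of depolarization lifts that level by about half.

Steps 2 and 3 matter most.

1. Obtain a steady baseline in tetrodotoxin and matched vehicle. Add NPPB alone and let the ratio settle, allowing several minutes for penetration. Report that shift, and measure puffs from the new level.
2. Repeat after replacing most bath chloride with gluconate, leaving about 8 mM. Loss of the rise supports influx, while persistence points toward pH or optical interference. The substitution can itself move pH, so check with a pH indicator too.
3. In current clamp, record NPPB alone, glutamate alone and both together. Look for a resting depolarization. If glutamate still reaches the same voltage under NPPB, weaker excitation cannot by itself explain the smaller transient.
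4. Use gramicidin perforated patches, which preserve internal chloride, to measure resting potential and chloride reversal potential. Passive entry requires Vm to be positive to reversal, which may not hold in immature or chloride-loaded cells.
5. Apply 20 mM potassium for one minute to see whether depolarization mimics the rise. Potassium also reduces extrusion by KCC2, so this is only supporting evidence.
6. Tabulate baseline, peak and recovery separately for several blockers, including the KCC2 inhibitor DIOA, because none is specific. Impaired extrusion can raise the baseline and stall recovery while sparing the peak.

The evidence that voltage causes NPPB's baseline rise is thin, and effect sizes in slices may differ from those in dissociated cells. You can test the link by imaging a neuron held at constant voltage during wash-in.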